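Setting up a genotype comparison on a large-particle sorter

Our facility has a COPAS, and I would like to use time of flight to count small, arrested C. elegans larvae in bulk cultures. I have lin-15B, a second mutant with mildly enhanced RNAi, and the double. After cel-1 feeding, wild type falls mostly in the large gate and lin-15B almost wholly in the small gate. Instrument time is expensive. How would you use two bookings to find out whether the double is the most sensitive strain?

Spend the first booking on doses between half and full strength, and the second on the comparison.

It is tempting to cover a tenfold range, but cel-1 arrest seems to require knockdown past a threshold that even sensitive worms barely reach. Be prepared for most arrest to disappear when just a third of the food is replaced. Samples at quarter or tenth strength would probably waste your booking.

Before the first session, bring cel-1 and empty-vector cultures to equal density. Seed plates at 100%, 85%, 75%, 67% and 50%, calculated as RNAi volume divided by total volume. Thus 67% is two parts cel-1 to one part vector. Run lin-15B at each dose, plus the double if time permits, and check under a microscope that the small gate really contains arrested larvae.

Your working dose is the strongest that leaves around 5–20% of lin-15B arrested. You only need room above the baseline, so don't spend samples chasing 50% arrest. Should the signal crash between adjacent doses, either try the double on the weaker dose or test between them. Move below half strength only if arrest is still common there.

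For the second session, grow both singles and the double on a single batch of plates, as minor dose variation has large effects on a steep curve. Include vector-only populations of each, which also show whether a genotype is naturally small. Keep them near 20°C, since many synMuv B mutants arrest at high temperature without RNAi. If everything reads near zero or near complete, you need another dose before concluding anything.

Afterward, confirm by eye with a second, inherently weak clone such as myo-2. Exceeding both singles argues for separate pathways only with two null alleles.

This window has little evidence behind it, and your strain or induction may shift it, which is why the first booking matters. For clones that fully affect wild type, use a broad series.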